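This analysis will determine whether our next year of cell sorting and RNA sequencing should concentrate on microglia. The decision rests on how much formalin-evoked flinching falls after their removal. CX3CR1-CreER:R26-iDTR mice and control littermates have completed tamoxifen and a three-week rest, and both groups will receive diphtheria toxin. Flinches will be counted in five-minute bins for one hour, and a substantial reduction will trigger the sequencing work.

Only sessions held three days after the final toxin injection will inform the decision. The rest period leaves pain-promoting dorsal root ganglion macrophages vulnerable to ablation, so earlier sessions could send us after the wrong cells. On day 3, their numbers should be restored while spinal microglia stay depleted. Because that timing is not widely confirmed, we will stain the tested mice and divide cell densities by control values. Sequencing will require ratios near one in ganglia and paw skin and a low spinal ratio. Suppression confined to phase two will not substitute, since macrophage depletion can mimic it.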